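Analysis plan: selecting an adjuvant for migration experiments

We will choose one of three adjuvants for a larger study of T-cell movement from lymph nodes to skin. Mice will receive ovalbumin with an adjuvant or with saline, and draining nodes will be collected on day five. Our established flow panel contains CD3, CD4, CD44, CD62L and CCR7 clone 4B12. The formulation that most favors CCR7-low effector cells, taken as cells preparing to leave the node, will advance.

Rank adjuvants only after staining paired acid-washed and mock-washed aliquots from every mouse. Bound CCL19 can hide CCR7 from 4B12, so direct staining could favor an adjuvant that actually holds cells in nodes.

We will briefly expose cold cells to ice-cold 0.2 M acetic acid with 0.5 M NaCl, neutralize immediately, wash twice and stain. Differences that vanish because dim cells brighten will count as likely occupancy and earn no credit. Because findings vary between laboratories, we will first confirm that washing restores CCL19-loaded controls without harming unloaded cells. Claims about departure will require node and skin counts.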